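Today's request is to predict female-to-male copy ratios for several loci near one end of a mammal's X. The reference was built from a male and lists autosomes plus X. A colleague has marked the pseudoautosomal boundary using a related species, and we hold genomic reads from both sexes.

The borrowed boundary offers me ratios of one or two, but zero is possible too. A male assembly can hide megabases of Y within its X or autosomes. I'll normalise each animal to autosomal depth and compare the sexes window by window, keeping sites without reads. Female depth around twice male depth suggests X-specific sequence, and equal depth suggests pseudoautosomal sequence. Below roughly 30%, I'll suspect Y and confirm by male-specific PCR. True Y can miss that threshold, so ambiguous loci get PCR too. My predictions will follow these measurements.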